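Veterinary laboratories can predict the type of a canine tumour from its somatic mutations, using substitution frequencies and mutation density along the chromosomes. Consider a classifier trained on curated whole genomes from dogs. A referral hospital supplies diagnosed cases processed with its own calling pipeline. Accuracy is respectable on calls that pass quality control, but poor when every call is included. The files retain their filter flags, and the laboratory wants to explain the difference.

Begin by searching for one dominant artefact. Rejected calls look miscellaneous, but their damage can be very unequal. Scattered errors probably leave a tumour's pattern recognisable, whereas an error recurring in one sequence context pushes every dog's prediction the same way. Deleting that error alone can recover roughly four-fifths of the loss.

Within each tumour type, compare the 96-class trinucleotide spectra of rejected calls, passing calls and training data. Shortlist classes inflated across unrelated cancers, and examine their surroundings for single-base repeats. Delete each candidate separately, using flags or repeat context to protect real mutations, and rescore with the model unchanged. Divide the accuracy gained by the gap between filtered and unfiltered accuracy to obtain the share recovered. Confirm the best candidate in held-out dogs, against deletion of equally many rejected calls from other classes. If none stands out, delete classes cumulatively.

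The evidence for so large a share is narrow, so measure it afresh in dogs. Diagnostic predictions should still use fully filtered calls.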